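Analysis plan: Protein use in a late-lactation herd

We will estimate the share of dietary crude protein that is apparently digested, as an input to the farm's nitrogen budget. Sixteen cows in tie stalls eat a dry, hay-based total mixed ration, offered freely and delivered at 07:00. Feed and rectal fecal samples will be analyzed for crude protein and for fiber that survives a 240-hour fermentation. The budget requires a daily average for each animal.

The collection hour is the main design decision. Under this feeding routine, the fecal concentration of the indigestible marker, uNDF240h, tends to be lowest 0–4 hours after delivery and near its maximum at about 12 hours. Fiber digestibility calculated from it follows the same cycle, and crude protein estimates also depend on timing. Collecting just after feeding would risk overstating fecal nitrogen loss, however many cows we included.

1. We will record actual feed delivery and sample the ration on each of three collection days.
2. We will collect feces at 19:00 and at the following 07:00 delivery, which are 12 and 24 hours after feeding. The high and low should roughly offset each other. If only one visit is possible, we will collect at 15:00, the 8-hour point.
3. We will dry and grind the samples, then combine equal dry weights within each cow.
4. We will measure uNDF240h, crude protein, and neutral detergent fiber (NDF) in feed and feces on a dry matter basis.
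5. We will calculate digestibility (%) as 100 × [1 − (diet marker / fecal marker) × (fecal protein / diet protein)], then repeat the calculation with NDF in place of protein.
6. Because support for these times is thin, we will also sample several cows every 3 hours around the clock and pool equal dry weights by cow. If the within-cow differences between shortcut and composite consistently share one sign, we will revise the schedule.
7. We will report the herd mean, its uncertainty, and the collection hours. Any result from a single other time will carry a note on its likely direction of bias, without numerical correction.

If the farm introduces silage or changes its feeding routine, we will measure the daily curve before choosing times. Our check establishes agreement with grab-sample composites, leaving accuracy against total fecal collection untested.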